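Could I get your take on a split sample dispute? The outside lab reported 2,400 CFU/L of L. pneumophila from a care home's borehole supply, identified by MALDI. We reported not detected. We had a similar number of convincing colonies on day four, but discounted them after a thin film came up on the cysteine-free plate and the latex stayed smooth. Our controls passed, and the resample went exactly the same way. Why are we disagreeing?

The outside lab is probably right, and your confirmation steps are rejecting real L. pneumophila. Matching colony numbers twice puts the disagreement at identification, and passing controls only show that your tests work on the control strain.

- Most likely, one strain is failing both tests. Some environmental L. pneumophila grow slowly and sparsely without cysteine, even on subculture, and also miss the serogroup 1 and 2-14 latex. Record yours as presumptive, since the pattern alone doesn't prove identity.
- The film could also be growth on cysteine carried over from BCYE. Suspend a colony in saline and streak lightly, cysteine-free plate first.
- Your picks may be mixed, with a companion organism producing the film. Purify twice from single colonies and retest.
- Less likely, the MALDI call is wrong. Ask for the scores and runner-up matches.

The quickest way to settle it is an L. pneumophila-specific PCR, such as mip, on three to five of your own purified colonies. A positive outweighs both the latex and the film, even if the film persists. If it is negative, swap isolates with the other lab and send both to a reference laboratory. Freeze yours now.

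As this is a care home, tell the client today to act on 2,400 CFU/L under their water safety plan, and withdraw both negative reports pending identification. If it confirms, report the cysteine result alongside the identification, add PCR or MALDI for convincing colonies that fail confirmation, and review earlier negatives from this supply.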